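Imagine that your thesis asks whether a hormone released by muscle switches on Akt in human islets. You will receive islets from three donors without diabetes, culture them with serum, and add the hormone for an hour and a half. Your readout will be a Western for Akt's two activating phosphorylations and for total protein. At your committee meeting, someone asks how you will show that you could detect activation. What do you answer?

You probably want to say IGF-1. Yet in these islets, with serum, at that time point, IGF-1 alone can leave Thr308 and Ser473 sitting at baseline. Give it with the insulin sensitizer MSDC-0160, and both go up. We don't know why. Perhaps mTOR feedback restrains the pathway, or perhaps the assay misses a response. And different labs get different results, so you have to look for yourselves.

Split each donor's islets four ways: vehicle, IGF-1, sensitizer, and both. Treat for 90 minutes, using doses you've piloted for a rise at both sites. Divide phospho-Akt by total Akt, and make your comparisons within each donor. Then confirm that LY294002 pretreatment wipes out the rise, showing that it needs PI3K.

Now you can answer your committee. If nothing responds, you'll check the ligand and the blot in cells known to respond. If IGF-1 reliably works alone, you'll use it alone. And if it works only with MSDC-0160, that pair is your positive control.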